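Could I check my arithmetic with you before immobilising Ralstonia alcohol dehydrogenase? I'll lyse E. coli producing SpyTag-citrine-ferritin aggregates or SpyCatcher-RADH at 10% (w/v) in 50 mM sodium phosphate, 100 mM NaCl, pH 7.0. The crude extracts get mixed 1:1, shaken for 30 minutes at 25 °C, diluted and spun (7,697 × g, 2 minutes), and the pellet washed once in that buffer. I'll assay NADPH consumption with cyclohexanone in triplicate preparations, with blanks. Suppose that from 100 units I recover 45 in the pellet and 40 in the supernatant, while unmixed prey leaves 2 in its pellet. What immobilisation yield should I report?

Your fractions add up to 85, so I'd first ask where the other 15 units went. They could be in the wash, inactivated or bound but slowed by diffusion. That affects the figure calculated from supernatant depletion, (100 − 40)/100 = 60%, which counts them all as bound. It doesn't affect the 45 units you measured directly in the washed pellet. Could those just be enzyme sedimenting by itself? Prey alone leaves only 2, so nearly all of it depends on the carrier.

I'd report a 45% immobilisation yield, defined as washed-pellet activity divided by starting activity, and give the 2% control alongside it, or 43% after subtraction.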